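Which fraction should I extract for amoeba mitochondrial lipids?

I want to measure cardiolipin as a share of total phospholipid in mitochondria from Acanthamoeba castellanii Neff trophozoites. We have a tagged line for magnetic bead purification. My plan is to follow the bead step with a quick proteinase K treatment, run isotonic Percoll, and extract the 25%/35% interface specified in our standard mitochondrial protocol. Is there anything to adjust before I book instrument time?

Your lipid profile will describe whatever particles stop at the interface you sample, and they stop there according to mass per volume. Removing material need not lower that ratio, and a small change in it can carry a band across an entire layer. After a short proteinase K treatment, bead-purified Acanthamoeba mitochondria actually band denser, at 35%/50%. Your standard cut would miss the main band, so you would be calculating cardiolipin content from whatever remained above it.

Here is the workflow to use.

1. Make sure there is a dense layer to land on. Pipette 2 mL of 50% Percoll first, 2 mL of 35% next and 4 mL of 25% last, each containing 0.28 M sucrose at final concentration.
2. Wash the protease inhibitors out of your sample, then give it 10 minutes with proteinase K at about 20 °C.
3. Put it on ice and add PMSF to 0.5 mM. Dilute with two volumes of cold isotonic buffer supplemented with inhibitors and 1 mg/mL BSA.
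4. Spin down for 6 minutes at 12,000 g, resuspend gently and load.
5. Run for 60 minutes at roughly 42,000 g in a swinging-bucket rotor at 4 °C.
6. See where the main band is before anything goes into the tube, and take about 2 mL there.

Don't throw it out for sitting low. Both membranes of these mitochondria appear intact by electron microscopy.

It is tempting in lipid work to assume that denser also means cleaner. Digestion might release buoyant membranes belonging to other organelles, but warming, handling or proteolysis might instead make the mitochondria themselves denser, so the position is no proof of purity. The collection works the same way under either explanation. Change your protocol sheet to 35%/50% and extract that band.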